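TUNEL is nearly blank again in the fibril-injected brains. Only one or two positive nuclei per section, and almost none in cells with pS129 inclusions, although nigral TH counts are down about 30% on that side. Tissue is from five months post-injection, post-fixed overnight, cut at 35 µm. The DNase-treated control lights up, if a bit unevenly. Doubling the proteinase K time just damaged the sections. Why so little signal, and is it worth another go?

That is probably the true signal. TUNEL catches a dying cell for only hours to a day or so before it is cleared, so a 30% loss spread over months could leave less than one positive neuron per section. Inclusion-bearing cells are the survivors so far, and may lose their pS129 staining by the time their DNA fragments.

Some of the TH deficit may also be living neurons that have turned TH down. Poor penetration could contribute, given the uneven control and 35 µm sections, but is unlikely to be the main cause.

I wouldn't do another full run. Check a z-stack of your existing DNase control first. If nuclei label throughout its depth, penetration is adequate. If only the surfaces label, try once more with free-floating sections, your original proteinase K time and 0.5% Triton X-100 for 30 minutes, or use 10 to 15 µm sections. Include thymus or early postnatal brain as a biological control.

Your tissue is better spent on stereological counts of TH alongside Nissl or HuC/D on both sides. If both fall, neurons have died, whereas a fall in TH alone suggests downregulation. NeuN is unreliable here because many nigral dopamine neurons stain weakly. For evidence of ongoing degeneration, try an amino cupric silver stain, including the striatum, since cleaved caspase-3 has the same timing problem as TUNEL.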